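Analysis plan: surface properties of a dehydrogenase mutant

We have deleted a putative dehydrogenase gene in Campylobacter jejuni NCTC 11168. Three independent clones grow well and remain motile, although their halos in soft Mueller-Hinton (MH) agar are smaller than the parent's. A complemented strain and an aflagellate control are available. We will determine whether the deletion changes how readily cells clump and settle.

The customary choice would be to suspend the cells in phosphate-buffered saline (PBS). However, partly impaired cells can settle like their parent in both PBS and plain MH broth. Our intended primary comparison is therefore in MH broth with 0.002% Tween-20 at 24 hours, which can expose a defect that those media hide.

Each strain will be adjusted to an OD600 of 1.0 in triplicate glass tubes of 5 mL. We will remove and read the top 1 mL immediately, then again after 24 and 48 hours undisturbed in air at room temperature. Percent autoagglutination will be calculated as 100 × (initial OD − later OD) / initial OD. The 48-hour value is secondary because a slow mutant can catch up.

Support for this medium is narrow, so a pilot will include PBS and plain broth. We will then fix the conditions, repeat with fresh cultures, and report all three media. Complementation and flagellar counts by electron microscopy will check our interpretation. Normal settling in one medium will not be taken to establish normal flagella.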